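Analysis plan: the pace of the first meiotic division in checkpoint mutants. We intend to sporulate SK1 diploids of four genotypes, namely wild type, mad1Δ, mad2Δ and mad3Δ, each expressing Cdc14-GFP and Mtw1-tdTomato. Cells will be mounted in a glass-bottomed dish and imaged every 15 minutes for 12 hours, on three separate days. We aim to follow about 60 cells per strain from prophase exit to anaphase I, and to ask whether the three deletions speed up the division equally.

Two of these strains lack Mad1 or Mad2, and the only anaphase reporter is Cdc14. In SK1 meiosis I, those mutants frequently release Cdc14 from the nucleolus before the kinetochore cluster splits, so the usual anaphase signal arrives ahead of the usual metaphase signal. They also take longer than wild type to reach splitting. Because their total time from prophase exit to release is nevertheless shorter, that total would show a faster division and conceal the slow step.

We will therefore proceed as follows.

1. For each cell, we will record kinetochore reclustering, which marks prophase exit, then find the first split and the release of Cdc14. Each channel will be scored independently, with no required order.

2. We will report splitting time minus reclustering time as its own result, apart from metaphase I.

3. We will plot release time minus splitting time for every cell. Negative values show reversed order and will be neither discarded nor set to zero. Events in the same frame will count as unresolved.

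4. We will use mad3Δ as the control for checkpoint loss. It shows neither the reversal nor the delay, which reflect a Mad1/Mad2 function that Mad3 does not share.

5. We will build sister strains with Rec8-GFP in place of Cdc14-GFP, keeping Mtw1-tdTomato. In each genotype, we will confirm that bulk Rec8 loss follows splitting and coincides with poleward kinetochore separation. That loss occurs at anaphase I onset in mad2Δ, but its behavior in mad1Δ is not established.

6. We will calculate metaphase I as anaphase onset minus splitting time. We expect similar shortening in mad2Δ and mad3Δ, and probably in mad1Δ.

Cdc14 release remains acceptable for anaphase onset in wild type and mad3Δ. For mad2Δ we will use bulk Rec8 loss, and we will adopt it for mad1Δ once that strain passes step 5.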